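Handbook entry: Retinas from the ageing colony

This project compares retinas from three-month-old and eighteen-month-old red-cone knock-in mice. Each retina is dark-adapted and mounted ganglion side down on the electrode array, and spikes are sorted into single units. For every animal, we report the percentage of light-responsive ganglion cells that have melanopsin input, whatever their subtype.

1. Before drugs, alternate 10 s melanopsin-high and melanopsin-low steps, cone-matched and both rod-saturating. Blockade alone misses roughly two-thirds of candidates.
2. Flag greater late or post-step firing to the high spectrum (p < 0.0025) without a matching onset increase, because onset reflects rods and cones.
3. Block synapses and flag surviving responses to blue steps, recovering probable M1 cells.
4. Count either flag as putative input, since the groups barely overlap.
5. Check the procedure on melanopsin knockouts, because false positives occur and other labs report mixed results.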